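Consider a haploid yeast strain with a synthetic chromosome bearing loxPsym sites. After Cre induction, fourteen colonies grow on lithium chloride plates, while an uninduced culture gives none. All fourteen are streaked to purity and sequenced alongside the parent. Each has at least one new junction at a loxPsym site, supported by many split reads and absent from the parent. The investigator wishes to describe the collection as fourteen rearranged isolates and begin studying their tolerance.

Colonies that survive stress after Cre induction can include cells whose chromosomes never rearranged. Recombination kills or slows many cells, giving those that escape it an advantage, and an uninduced plate cannot reveal this background. Where growth is the only evidence, colonies are therefore merely candidates. One then enriches by selecting for an inherited marker of Cre activity together with the stress, and establishes the rearranged proportion by genotyping.

In this example, every isolate has its own sequence evidence. No colony is being classified from its growth, and no untested remainder needs an estimate. The proposed description is correct, and repeating the screen with a reporter would add nothing to it. The work proceeds in the ordinary way.

1. Report that all fourteen isolates are rearranged, citing the sequencing. List the junctions in each, and use coverage to identify deleted or duplicated segments. Inversions generally leave coverage unchanged.

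2. Retest the purified isolates beside the parent on lithium chloride, to confirm that their tolerance persists.

3. Compare the genomes. A junction shared by independently arising isolates is a good lead, whereas identical genomes from one culture may be siblings.

4. Backcross promising isolates to wild type and score the spores for tolerance. Use PCR tags that distinguish synthetic from native DNA to find regions inherited with the trait.

5. Recreate each leading change in the parent and test it under the same conditions. This establishes whether the change is sufficient to confer tolerance.

6. Measure expression of genes beside the junctions. An inversion can suppress a gene while leaving its coding region intact, by separating it from its 3′ untranslated region.

The collection can be called rearranged immediately. The later steps determine which rearrangements, if any, explain its growth on lithium.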